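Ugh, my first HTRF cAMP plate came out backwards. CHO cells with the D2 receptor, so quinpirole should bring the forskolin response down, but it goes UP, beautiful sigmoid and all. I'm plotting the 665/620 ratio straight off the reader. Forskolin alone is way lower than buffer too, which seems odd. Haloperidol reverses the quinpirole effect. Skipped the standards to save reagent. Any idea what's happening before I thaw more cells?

Your assay is working. HTRF cAMP is competitive: cellular cAMP displaces the labeled tracer, so more cAMP gives a lower 665/620 ratio. Forskolin should lower the ratio, quinpirole should raise it, and haloperidol should reverse that, just as you saw.

- Keep this plate as qualitative evidence, but treat its EC50 as provisional because the ratio is nonlinear with cAMP.
- Next time, run standards in the same buffer and volume, and convert ratios to cAMP before fitting. The curve will then slope downward.
- Check that both forskolin alone and maximal quinpirole fall on the steep part of the standard curve, adjusting cell number or forskolin if needed.

Standards need no cells, so you can run them now with the same reader settings and incubation time for an approximate conversion.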